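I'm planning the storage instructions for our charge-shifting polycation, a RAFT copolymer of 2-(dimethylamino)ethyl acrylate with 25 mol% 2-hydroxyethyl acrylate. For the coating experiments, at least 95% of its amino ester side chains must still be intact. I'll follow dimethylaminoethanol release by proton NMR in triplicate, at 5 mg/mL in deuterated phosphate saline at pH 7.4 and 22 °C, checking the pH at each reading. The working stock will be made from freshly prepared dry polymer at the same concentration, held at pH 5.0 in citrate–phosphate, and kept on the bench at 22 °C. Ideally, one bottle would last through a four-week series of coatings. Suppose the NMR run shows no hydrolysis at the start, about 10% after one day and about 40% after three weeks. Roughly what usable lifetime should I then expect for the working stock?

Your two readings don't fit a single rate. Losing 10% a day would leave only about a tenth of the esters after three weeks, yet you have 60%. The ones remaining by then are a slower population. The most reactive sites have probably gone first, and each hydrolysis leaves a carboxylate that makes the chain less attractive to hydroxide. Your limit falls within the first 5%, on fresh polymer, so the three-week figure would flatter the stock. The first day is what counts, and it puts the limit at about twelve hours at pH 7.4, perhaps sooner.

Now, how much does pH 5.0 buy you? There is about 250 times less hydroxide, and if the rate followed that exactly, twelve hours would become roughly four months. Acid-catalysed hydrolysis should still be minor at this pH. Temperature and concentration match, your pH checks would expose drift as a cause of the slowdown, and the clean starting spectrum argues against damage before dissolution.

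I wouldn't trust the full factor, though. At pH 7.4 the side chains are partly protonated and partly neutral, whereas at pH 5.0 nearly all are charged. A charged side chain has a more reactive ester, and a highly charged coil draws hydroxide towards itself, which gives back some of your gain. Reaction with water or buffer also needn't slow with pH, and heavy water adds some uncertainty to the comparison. So how much of the factor survives? Very little does, and here you have to rely on limited experimental evidence, since the mechanism alone won't give you a size. On fresh material, pH 5 is only about six or seven times slower than pH 7.4. Which of those effects is responsible, if any, is not settled. The acid protects somewhat better later on, but with only 5% to spend I wouldn't count on that slower phase.

Your twelve hours therefore become about three days, whereas four weeks would need a slowdown of about 56-fold. Plan on making small batches from dry polymer and discarding each within three days. Because you are adding nearly 30 mM amine, confirm that each batch really sits at pH 5.0. Before the coatings begin, follow one batch in the storage buffer by NMR, starting immediately and continuing daily for a week. That will show where your own copolymer crosses 5%, and only that measurement could justify a longer hold.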